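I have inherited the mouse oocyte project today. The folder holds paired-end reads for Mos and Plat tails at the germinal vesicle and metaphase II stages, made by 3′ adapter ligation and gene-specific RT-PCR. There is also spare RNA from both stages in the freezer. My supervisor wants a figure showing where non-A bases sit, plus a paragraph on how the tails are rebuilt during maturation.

These reads exist because a molecule accepted an adapter, was reverse transcribed, competed successfully in PCR and was read through a long homopolymer. Any of those steps could shape what I see. Such libraries can put U level with A at the first tail base while other methods find it rarely. A plot alone therefore won't support that paragraph, however carefully I reprocess the reads.

First I'll look up the RT primer. If it ends in several thymidines, it favors A-ended RNA, and I can't fairly count U-only or U-ended tails.

Next I'll merge the pairs, take the bases between UTR and adapter, and check the boundary against the mouse genome so that leftover UTR isn't scored as tail. My U fraction at each position is the U count divided by the tails reaching that position.

The spare RNA matters most. I'll use it for low-input ribodepleted RNA-seq at both stages, which avoids the adapter-anchored, gene-specific PCR. I need a few dozen junction-spanning reads per transcript and stage to distinguish roughly half from a few percent. Sanger clones would only check sequencing and processing. Direct RNA sequencing avoids amplification, but I probably lack the material, and its scattered U calls could be homopolymer errors.

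Then I'll list counts by method and ask three questions of each transcript. Are non-A bases present? How common are they? Where are they?

Only matching answers get interpreted. If junction U replicates, I'll inspect single reads for U followed by A before suggesting an order of addition. If it doesn't, or coverage is inadequate, I'll call it an amplicon observation that may be technical and offer no mechanism. The discrepancy is unexplained and too little studied for me to correct numerically.

Length gets its own panel. Sequencing tends to read short, so I'll confirm that the stages were processed in parallel and check the direction of change on a gel.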